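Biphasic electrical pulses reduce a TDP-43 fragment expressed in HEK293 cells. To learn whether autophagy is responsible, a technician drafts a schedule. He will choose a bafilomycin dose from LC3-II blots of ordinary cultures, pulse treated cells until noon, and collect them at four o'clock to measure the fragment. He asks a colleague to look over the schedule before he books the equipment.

Question 1: Which two changes matter most?

Answer: He should test the dose in pulsed cultures and collect at noon. Pulsing can strip away most drug-induced LC3-II, so ordinary cultures may give unwarranted confidence. By four o'clock, the marker could have recovered and concealed the drop.

Question 2: What comparison would show that inhibition held?

Answer: Using fragment-expressing cells, he should run a vehicle and bafilomycin pair under sham conditions and another under pulsing, never removing the drug. After correcting LC3-II for loading, he needs a clear gap within the sham pair. The pulsed gap divided by the sham gap should then be about one, within replicate error. Little is known about which cell types show interference, so this calculation decides the matter for his.

Question 3: Suppose the gap nearly closes and the fragment still declines. What follows?

Answer: He can neither exclude nor claim autophagy. Renewed degradation, reduced autophagosome formation, drug breakdown and cell injury could all close the gap. He should investigate these and find a block that withstands pulsing before assigning a pathway.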